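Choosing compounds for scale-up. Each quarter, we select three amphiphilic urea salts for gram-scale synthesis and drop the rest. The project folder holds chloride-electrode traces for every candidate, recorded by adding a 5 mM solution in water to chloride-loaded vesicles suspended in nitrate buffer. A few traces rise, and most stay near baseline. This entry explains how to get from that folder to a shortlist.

1. Retest every negative from DMSO before dropping it. Self-associating salts that transport from DMSO can appear inactive from plain water.

2. Prepare all candidates at 5 mM in neat DMSO, our default, so that rankings share one basis. Inject directly into stirred vesicles, since predilution recreates an aqueous stock.

3. Begin at 10 mol%, which is 100 µL for 5 mL of 1 mM lipid. Go higher before rejecting anything, because weak transporters may need over 15 mol% for half efflux.

4. Vary only the volume, because stock concentration can affect aggregation. Subtract matched DMSO blanks, and stop where solvent causes leakage.

5. Fit efflux at 270 seconds to the Hill equation, and shortlist the compounds needing the lowest doses for 50% efflux.

6. Repeat representatives from water and 95:5 water/ethanol, keeping the assay, dose and vesicle batch unchanged. Water/ethanol can match DMSO in pH-gradient assays, the discrepancy is unexplained, and findings vary between labs, so our default needs checking.

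7. List stock solvent and concentration beside each potency, because the ranking may depend on them.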